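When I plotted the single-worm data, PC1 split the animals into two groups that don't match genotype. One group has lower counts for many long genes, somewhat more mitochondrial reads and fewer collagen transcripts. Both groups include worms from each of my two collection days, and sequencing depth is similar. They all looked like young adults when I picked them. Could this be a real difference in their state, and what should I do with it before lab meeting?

It could be real, but my first bet is RNA quality or uneven lysis. Fewer long-gene counts with more mitochondrial reads suggests damaged or poorly recovered RNA. The main alternative is age, since cuticle collagens fall steeply after the final molt and similar-looking young adults can be hours apart.

Plot gene-body coverage by group first, assuming your libraries are full-length. Stronger 3′ bias in the affected worms points to degradation. For 3′ libraries, use cDNA traces instead. Also compare genes detected, duplication, picking order and lysis batch. Low complexity without degradation would favor incomplete lysis.

Then check vitellogenins, sperm genes and oocyte genes, or estimate age with RAPToR. If the low-collagen worms have more yolk and oocyte expression with normal quality metrics, they are probably older. Both effects may be present.

For lab meeting, show the PCA colored by genotype, quality and estimated age, and call the split unresolved unless those plots settle it. Don't discard a whole cluster. Exclude only clear quality failures and, provided both genotypes occur in both groups, test genotype with and without group as a covariate.

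Next time, pick at a fixed interval after a vulval L4 substage and freeze each worm immediately. If you find degradation and used warm detergent and proteinase K lysis, which can damage RNA without lowering yield, pilot bead-milling undigested worms in guanidine buffer before freezing, then column purification.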